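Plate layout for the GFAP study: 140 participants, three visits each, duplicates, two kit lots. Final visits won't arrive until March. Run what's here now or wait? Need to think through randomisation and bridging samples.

I'll wait until March and run each participant's three visits on the same plate. Within-person change is what matters, and running the final visits separately would confound it with batch. GFAP keeps well at minus 80, so the thing to check now is that both lots stay in date.

Assuming 96-well plates, my plan is:

1. Allow 16 wells for calibrators and blank, six for low, medium and high QC pools, and 72 for 12 participants, all in duplicate. That makes 12 plates, so I'll budget for 15 to cover bridging and repeats.
2. Randomise participants to plates, balancing group, age, sex and site, with six plates per lot. Each person then stays within one lot.
3. Shuffle visit positions within each plate, save the random seed and give the operator a blinded map.
4. Prepare the QC pools now in the study matrix, with about 20 single-use aliquots per level.
5. Bridge the lots before March by running 30 to 36 samples spanning the range on both, using spare aliquots. I'll compare them with Deming regression and a Bland-Altman plot. A consistent bias can be corrected, but erratic disagreement would justify buying enough of one lot.
6. Fix acceptance rules beforehand: duplicate CVs up to 15% and QCs within 20% of target. If a sample needs repeating, I'll rerun all three visits together, keeping thaw counts matched.

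For analysis, I'll model log GFAP with lot as a fixed effect and participant and plate as random effects.

If one lot expires before March, I'll use it on anyone whose visits are complete, or ask the supplier to exchange it. If interim results become essential, I'll run spare baseline aliquots now and measure them again with the full sets. Meanwhile, I can sort the tubes into boxes by plate, leaving gaps for the final visits.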